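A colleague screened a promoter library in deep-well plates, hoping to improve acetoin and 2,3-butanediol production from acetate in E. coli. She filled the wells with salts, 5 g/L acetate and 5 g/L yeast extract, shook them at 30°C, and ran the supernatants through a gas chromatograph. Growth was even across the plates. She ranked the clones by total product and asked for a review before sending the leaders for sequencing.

I recommend repeating the screen in a different medium. At this concentration, yeast extract can account for almost all the diol, so the leaders may just be good at converting extract. Acetate-free wells would expose this, but subtracting two nearly equal titers would leave her ranking mostly noise.

She should use strongly buffered mineral medium with trace metals, B vitamins and the same acetate, adding about 0.9 g/L aspartate once at inoculation. Wash the cells to prevent broth carryover and start at OD600 0.5. Before rescreening, try one construct in a host deleted for ldhA and adhE, which can produce more even with good aeration, and move the library if it does.

Aspartate also contributes some product, so every clone still needs a partner well without acetate. Score each clone as the difference in summed diols between its wells, divided by acetate consumed.

The aspartate requirement varies by strain, and flask conditions may not transfer to plates. A pilot plate of paired wells, spanning zero to double the dose, should settle how little is enough.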